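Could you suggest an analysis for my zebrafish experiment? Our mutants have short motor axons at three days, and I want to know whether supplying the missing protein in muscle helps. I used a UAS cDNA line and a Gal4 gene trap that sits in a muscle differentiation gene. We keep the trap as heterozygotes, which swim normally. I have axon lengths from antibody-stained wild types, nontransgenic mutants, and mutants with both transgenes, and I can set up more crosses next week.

Ordinarily you would test double-transgenic mutants against nontransgenic ones, but that mixes the protein's effect with the trap's. Disrupting one copy of a muscle gene may matter in mutants even though carriers swim well. If it shortens axons further, real rescue could look like nothing.

Repeat the cross and keep the mutant siblings that inherit Gal4 alone. Stain them alongside the double-transgenic mutants. Estimate rescue as mean axon length with both transgenes minus mean length with Gal4 alone, and give its confidence interval. Both groups then share whatever the insertion does.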